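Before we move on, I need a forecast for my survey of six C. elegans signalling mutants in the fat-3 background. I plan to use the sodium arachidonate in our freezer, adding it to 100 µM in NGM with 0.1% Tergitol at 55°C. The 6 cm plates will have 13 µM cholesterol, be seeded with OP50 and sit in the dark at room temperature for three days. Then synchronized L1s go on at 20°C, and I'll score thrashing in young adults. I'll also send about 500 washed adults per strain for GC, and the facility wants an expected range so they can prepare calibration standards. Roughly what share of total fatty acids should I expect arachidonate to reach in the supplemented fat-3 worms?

My first concern is how much arachidonate reaches the worms. It oxidizes readily, and I don't know the age of the freezer stock. Still, nothing stated suggests it has spoiled, and addition at 55°C with Tergitol, followed by a few days in the dark, is ordinary handling. I have no grounds to forecast failed supplementation. The growing OP50 will take up the fatty acid and incorporate it into its lipids, so the larvae should eat it from L1 onward. The cholesterol is at the standard level and changes nothing.

Once inside, arachidonate enters an animal that lacks Δ6 desaturase and makes almost no normal C20 polyunsaturates. It should be readily incorporated into phospholipids, which tempts me to predict a large share. But the fat-3 block lies upstream, and the FAT-1 omega-3 desaturase is still there to convert arachidonate to eicosapentaenoate. Over roughly three days of feeding, I expect much of the supplement to go that way, so EPA may match or exceed what remains. Good thrashing rescue could therefore accompany a modest arachidonate peak.

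The denominator also includes storage fat and embryos, with plenty of bacterial and newly synthesized fatty acids, which dilutes the share further. Residual gut bacteria could inflate it, but should contribute little lipid in washed adults. The signalling mutations might alter feeding or fat storage, though without their identities I can't assign a direction.

I would tell the facility to expect arachidonate at about 4% of total fatty acids, with a likely range of 2 to 8%. That is an estimate from the pathway and typical dietary incorporation, so I am fairly confident of several percent but only within about twofold on the value. I'd ask for calibration covering roughly 0.5 to 20%, with EPA in the standard mix so that conversion isn't mistaken for poor uptake.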